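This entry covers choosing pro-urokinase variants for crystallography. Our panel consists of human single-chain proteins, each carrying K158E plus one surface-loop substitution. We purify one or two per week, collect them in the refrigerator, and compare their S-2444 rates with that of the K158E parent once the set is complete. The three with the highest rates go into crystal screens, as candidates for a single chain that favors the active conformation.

1. Store each new preparation in 10 mM benzamidine. Urokinase apparently cleaves after Glu158 even at 4 °C, so unprotected variants could win merely by being oldest.
2. Remove the inhibitor by size exclusion immediately before each session, because carryover suppresses rates.
3. Assay promptly and discard leftovers, because cleavage can resume. Around 1% activated enzyme can outweigh intrinsic activity.
4. Rank only variants whose rates still match their fresh values, and remake any that climb. This check matters because evidence for mutant cleavage is sparse and protection over weeks is unconfirmed.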